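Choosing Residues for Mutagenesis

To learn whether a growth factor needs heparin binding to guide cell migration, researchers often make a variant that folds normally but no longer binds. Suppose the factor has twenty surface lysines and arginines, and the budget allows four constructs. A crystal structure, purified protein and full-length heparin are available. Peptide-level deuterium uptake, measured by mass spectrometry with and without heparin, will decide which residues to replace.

Convention calls for saturating ligand, but long heparin binds several proteins at once. Even equimolar amounts can protect everything and erase peptides, misdirecting the mutations. Begin instead with five protein molecules per chain, alongside 2:1 and unliganded samples, and include labeling for 30 seconds or less. Adjust to the smallest heparin dose giving reproducible local protection with good coverage. Mutate basic residues in regions that respond first and strengthen with dose, since later arrivals may be indirect. Support for this ratio is limited and mixed, so check the titration before ordering constructs.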